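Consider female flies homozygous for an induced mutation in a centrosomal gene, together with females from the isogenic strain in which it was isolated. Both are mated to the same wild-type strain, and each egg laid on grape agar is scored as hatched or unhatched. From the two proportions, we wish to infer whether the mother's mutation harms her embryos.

The usual subtraction of these proportions fails because it assumes equal background losses. Hatching equals early survival times later survival. A parent losing half early and a partly outcrossed mutant losing half later therefore look identical. Separating the factors requires timing, so count DAPI-stained nuclei at about 50 and 90 minutes, taking cycle ≈ 1 + log2(nuclei) through cycle 8. Include balancer sisters to represent healthy development. Compare all three genotypes with and without embryos at the parent's arrest stage, which you must locate yourself. Exclusion cancels the early factor, so the controls should coincide, while a later mutant defect persists against both.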